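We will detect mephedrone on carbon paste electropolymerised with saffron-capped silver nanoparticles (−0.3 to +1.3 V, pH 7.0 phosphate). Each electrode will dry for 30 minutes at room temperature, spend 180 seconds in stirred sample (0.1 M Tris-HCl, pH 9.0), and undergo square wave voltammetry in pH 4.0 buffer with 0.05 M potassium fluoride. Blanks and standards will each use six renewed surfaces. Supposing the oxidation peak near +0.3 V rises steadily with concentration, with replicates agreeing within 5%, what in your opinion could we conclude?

My first thought is whether the film changes while it stands in air, since silver can tarnish and saffron pigments oxidise. To create a false calibration, though, ageing would have to be substantial and track concentration. Every surface here is renewed and dried for the same 30 minutes, which is short for appreciable deterioration of capped particles at room temperature. Any early change should be common to blanks and standards, and agreement within 5% leaves little room for erratic ageing. I would set that aside.

Next I wonder what is being oxidised. Mephedrone's amine is protonated at pH 4, and I would expect its direct oxidation to need a much higher potential than +0.3 V. Silver does oxidise in that region, so the peak may well be a silver or film response altered by adsorbed drug. The blanks will show whether it is already present without mephedrone. That affects how I would describe the mechanism, but an indirect response can still give a valid calibration.

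Could chloride from a mephedrone hydrochloride standard be driving a silver signal instead? Tris-HCl at 0.1 M and pH 9 already contains roughly 10 mM chloride, so micromolar standards would add a negligible amount. The buffer also holds the accumulation pH steady, and every electrode is then read in the same separate electrolyte.

I would therefore conclude that the electrode gives a repeatable, concentration-dependent response to mephedrone, consistent with uptake during the 180 seconds and retention through the transfer. That supports quantification in this buffer over the tested range, with a detection limit estimated from the blank scatter and calibration slope. Assigning the peak to mephedrone's own oxidation, or claiming selectivity in real samples, would be separate questions.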